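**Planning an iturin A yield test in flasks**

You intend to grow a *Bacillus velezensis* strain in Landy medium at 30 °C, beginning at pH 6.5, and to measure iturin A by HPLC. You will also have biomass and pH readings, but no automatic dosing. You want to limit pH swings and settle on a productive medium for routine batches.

Most people would first add MES, because its pKa fits. However, steadier pH need not mean more product. In Landy flasks of *B. subtilis* ATCC 6633 started at pH 6.5, 100 mM MES cuts the related lipopeptide mycosubtilin to about a sixth of its level in 100 mM MOPS. The reagent inhibits that strain's production under constant pH too, so check for a penalty in yours.

**What should you do?** Make MOPS your provisional choice. Set up replicate flasks with 100 mM MOPS (20.9 g/L free acid), 100 mM MES and no buffer, all at pH 6.5. Follow pH, biomass and each lipopeptide for 72 hours or longer.

**Is MOPS certain to help?** No. Its advantage is not established for this species or for iturin A. The comparison will expose a penalty, though finding its cause requires pH-controlled cultures with and without MES.

Retain MES if it at least ties both alternatives in peak titer and product per biomass. If it does not, adopt whichever alternative performs better.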